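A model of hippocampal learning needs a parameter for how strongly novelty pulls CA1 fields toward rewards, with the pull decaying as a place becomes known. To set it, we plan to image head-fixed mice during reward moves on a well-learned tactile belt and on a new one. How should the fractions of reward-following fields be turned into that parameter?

Let F be the reward-following fraction of retained fields on the trained first belt, and N the fraction on the new second belt. Between these measurements the mouse both meets something new and gains history. Thus N − F = T + L, where T fades with familiarity and L lasts.

Using N − F as the parameter assumes that L is zero. Yet there is a tactile-belt preparation where the bias is about as strong after four days of training, making T small. Because labs differ here, measure L yourself.

That requires a third fraction, M, from separate mice tested on the second belt after matched training, about 700 fixed-reward laps per belt. Then:

T = N − M

L = M − F

Compute the fractions per mouse, counterbalance belt identity, and retest first-belt controls to gauge the extra day and repeated reward move. L probably reflects coming second, though greater total practice could sustain it, and the subtraction holds either way.

Fit the decaying novelty parameter to N − M, and give any lasting difference its own term.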